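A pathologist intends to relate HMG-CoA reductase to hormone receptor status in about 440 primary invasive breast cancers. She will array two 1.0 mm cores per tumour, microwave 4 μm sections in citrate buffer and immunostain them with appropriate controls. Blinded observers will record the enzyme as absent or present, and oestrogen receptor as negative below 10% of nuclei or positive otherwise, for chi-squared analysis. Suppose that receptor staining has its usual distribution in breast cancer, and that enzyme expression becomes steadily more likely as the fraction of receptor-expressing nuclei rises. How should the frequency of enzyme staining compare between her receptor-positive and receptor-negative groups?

Let's sketch the distribution of oestrogen receptor staining first. In breast cancer it is strongly bimodal: we have one cluster at or near zero, a larger cluster with most nuclei stained, and relatively few tumours between them. With 440 cases, we might expect roughly 350 positive and 90 negative.

Now we can ask whether cutting at 10% creates or hides an association. We have assumed that the probability of enzyme expression rises steadily with the stained fraction. Every tumour above the line therefore has a higher probability than every tumour below it, and averaging within the groups cannot reverse that order. We could lose much of the contrast if most tumours crowded around 10%, but the line falls in a sparse region. Moving it to 1% would reassign only a few percent of cases. We lose detail within the positive group while keeping the main contrast.

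We should also consider whether two 1.0 mm cores misrepresent a patchy tumour. Receptor misclassification will mainly affect the few borderline cases, while missed focal enzyme staining would tend to shrink the difference somewhat. To erase it, we would need errors that were very frequent or strongly tied to receptor status, and nothing here suggests either.

So we expect enzyme staining to be more frequent in the receptor-positive group than in the receptor-negative group. Whether chi-squared reaches significance depends on how steep the underlying relationship is, but the cut-off should preserve its direction and most of its strength.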